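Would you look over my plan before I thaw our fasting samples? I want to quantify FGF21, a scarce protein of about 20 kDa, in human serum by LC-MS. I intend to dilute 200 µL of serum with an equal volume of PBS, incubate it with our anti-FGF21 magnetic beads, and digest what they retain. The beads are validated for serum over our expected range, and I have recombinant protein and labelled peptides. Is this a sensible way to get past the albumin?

Yes, your plan is sound, including the PBS.

I would object to that diluent if you were removing albumin by acetonitrile precipitation. That separation relies on small proteins staying dissolved at about 60% solvent. Extra salt makes them precipitate earlier, so the serum must be diluted with plain water. Your separation is done by an antibody under aqueous conditions, where physiological salt keeps proteins soluble and helps limit nonspecific binding. You can follow the normal capture procedure.

1. Thaw the sera on ice, mix gently and spin briefly to remove debris.
2. Make calibrators from intact recombinant FGF21 in the matrix used for your validation. Carry them through every step with blanks and controls, so that calibration reflects capture and digestion.
3. Mix 200 µL of each sample with 200 µL of PBS. Add the validated amount of beads and rotate for the established time.
4. Collect the beads on the magnet and remove the liquid, which contains nearly all the albumin.
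5. Wash three times with PBS and once with 50 mM ammonium bicarbonate. Move the beads to a clean tube during the last wash to leave behind protein stuck to the plastic.
6. Reduce, alkylate and digest with trypsin, adding the same amount of labelled peptides to every tube.
7. Remove the beads, then acidify, desalt and inject the digest. Acetonitrile used in desalting or chromatography is no concern here, because the albumin separation is already finished.
8. Convert the ratios of unlabelled to labelled peptide into concentrations using your calibration curve.

Include a serum pool with and without an intact FGF21 spike in each batch, since the labelled peptides cannot report on capture efficiency. If the blanks are clean and the controls meet your established limits, go ahead and report the fasting concentrations.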